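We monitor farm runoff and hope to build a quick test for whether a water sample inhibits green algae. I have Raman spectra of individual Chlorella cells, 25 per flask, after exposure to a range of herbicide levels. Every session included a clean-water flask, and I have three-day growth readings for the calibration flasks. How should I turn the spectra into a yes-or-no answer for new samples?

Judge every cell separately, then let the majority decide for the flask. Subtract the session's clean-water mean from each normalised spectrum, controls too, and train a radial-kernel support vector machine to distinguish control cells from those in growth-inhibited flasks.

At borderline doses, stressed cells may move in opposite spectral directions while others remain unchanged. Averaging would erase much of that response, and a straight boundary would miss one side. I am extrapolating from bacteria, so look for two-tailed principal component scores and test voting against averaging on sessions excluded from training.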